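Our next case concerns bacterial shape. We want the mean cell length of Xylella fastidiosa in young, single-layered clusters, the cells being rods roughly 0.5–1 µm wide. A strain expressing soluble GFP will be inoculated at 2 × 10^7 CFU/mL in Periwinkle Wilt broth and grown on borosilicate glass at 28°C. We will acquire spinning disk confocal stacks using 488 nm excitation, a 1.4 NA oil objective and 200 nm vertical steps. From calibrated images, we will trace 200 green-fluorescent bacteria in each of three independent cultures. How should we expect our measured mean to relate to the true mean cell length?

Xylella cells often lie end to end, so we might wonder whether blur could merge a short chain into one long cell. For that to inflate our mean, we would have to miss the junctions regularly. With green emission and a 1.4 NA objective, our lateral resolution is roughly 0.2–0.25 µm, well below the cell width. Soluble GFP fills each cytoplasm separately, and two rounded poles with unlabelled envelopes between them produce a visible waist and a dip in brightness. In a single layer, we also have no overlying cells to obscure that boundary. The ambiguous cases will mainly be cells just finishing division, where the distinction between one cell and two is partly a matter of definition.

Blur leaves each endpoint uncertain by roughly 0.1 µm, which is small against a length of a few micrometres. We should therefore expect our measured mean to lie close to the true mean, and we can report it from the 600 traces, using the three culture means to estimate its uncertainty.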